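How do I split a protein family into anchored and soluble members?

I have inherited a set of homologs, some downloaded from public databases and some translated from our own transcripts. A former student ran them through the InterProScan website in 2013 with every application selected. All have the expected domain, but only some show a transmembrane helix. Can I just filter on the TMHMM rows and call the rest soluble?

Mark the rest "undetermined" for now. Around 2013, that website could silently omit transmembrane predictions for queries identical to a UniProt entry, reportedly because of licensing. Recognized sequences probably received stored matches that excluded TMHMM, whichever boxes were ticked. Even your own translations could be exact matches.

Keep the domain annotations, and run TMHMM and SignalP directly on the original sequences. That is the main fix.

If you can only use InterProScan, disable precalculated lookup and confirm that the predictors are included. Failing that, make one conservative substitution in a working copy, away from termini, hydrophobic stretches and catalytic motifs. Record it and use the original everywhere else. Renaming the sequence does nothing.

This behavior was noticed in practice, with no measured failure rate, and your version may differ. Submit a known UniProt membrane protein both unchanged and altered. Helices appearing only in the altered copy confirm the problem.

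Before writing "predicted soluble", compare the termini with homologs to exclude truncation. Among the positives, remember that an N-terminal helix may be a signal peptide.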